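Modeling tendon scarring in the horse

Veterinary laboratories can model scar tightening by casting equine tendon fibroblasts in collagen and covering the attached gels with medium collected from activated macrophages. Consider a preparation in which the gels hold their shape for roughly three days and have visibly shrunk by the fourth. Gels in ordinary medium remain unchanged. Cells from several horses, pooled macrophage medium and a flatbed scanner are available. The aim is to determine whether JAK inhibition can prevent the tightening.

Reserve separate sets of gels that remain drug-free at first, and start their inhibitor at different points before contraction begins. One dose at setup can make an important pathway look irrelevant. In human fibroblast–monocyte gels, tofacitinib can be ineffective initially yet strongly inhibitory when introduced a day later, whereas TGF-β receptor blockade needs the early start. Drug loss, adaptation and opposing early effects are all untested explanations, so repeated dosing is no assured substitute.

1. Scan an untreated pilot to establish onset and endpoint. For onset near 72 h, try additions at 0, 24 and 48 h, with scoring at 96 h.
2. Cast drug-free 250 µL gels containing about 200,000 fibroblasts in 48-well plates. Set for 1 h at 37°C, add 750 µL conditioned medium and leave attached. This is 0 h.
3. Allocate triplicates from each horse to vehicle and each addition time. Designate a delayed arm as the primary comparison beforehand. Include ordinary-medium gels and, as a candidate inhibition control, 5 µM SB-505124 at 0 h.
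4. At each assigned time, add 10 µL of 100 µM tofacitinib, giving about 1 µM with the gel volume counted. Give the other wells matched vehicle. Keep the existing medium, which holds the secreted factors.
5. Dose an extra arm both early and late. If only this arm and delayed dosing work, fading activity is plausible. If delayed dosing alone works, suspect an effect of early exposure.
6. Scan daily, checking that vehicle gels have not started shrinking before any delayed dose.
7. Calculate percent contraction as 100 × (uncontracted area − final area) / uncontracted area. Compare each arm with vehicle using means paired by horse.
8. Confirm reduced phospho-STAT3 in parallel gels before accepting any negative result.

Evidence for these timings and concentrations is narrow and comes from human co-cultures. The staggered arms test whether a similar window exists in equine cells.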